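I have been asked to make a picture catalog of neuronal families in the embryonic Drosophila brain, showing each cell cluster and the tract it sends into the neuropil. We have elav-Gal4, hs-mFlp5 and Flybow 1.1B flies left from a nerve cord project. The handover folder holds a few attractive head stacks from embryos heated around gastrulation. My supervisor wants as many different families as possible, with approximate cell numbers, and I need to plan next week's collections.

A catalog rushed out from these settings could omit whole families and make the others look too small. In the nerve cord, this system appears to recombine once a neuroblast has delaminated, often after its first division. An early shock consequently yields few clones from late neuroblasts, and the oldest cells often keep the default color. That timing is an inference, and I cannot assume it holds in the brain. My first job is therefore to compare early and late shocks.

I will collect eggs for an hour at 25°C and divide them between two sealed agar plates. Plate A gets its only shock at stages 5–8, about 2.5–3.5 hours after laying. Plate B gets its only shock at stage 11, about 6–7 hours after laying. I will try 28 minutes in a 37°C bath and adjust until neighboring clones can be told apart.

Both plates then go to 14.5°C to limit further switching. A stays for 16–18 hours and then spends 5.5 hours at 25°C to strengthen the signal. B stays for 20 hours and gets 2 hours at 25°C. I will image living embryos at stages 16–17, placing clusters against the default GFP and identifying them by position and tract.

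My scoring sheet needs a row per family and a column per plate. If some families come almost entirely from B, the bias probably applies here too, and I will keep both schedules. Early families should be illustrated from A, since B would catch only their younger members. For any that remain rare, I will shift the shock toward their delamination time before mounting more embryos.

Finally, I will report cell numbers as minimums and compare them with dye-labeled references where those exist. If we need a family's full membership, I will have to label single neuroectodermal cells with DiI.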